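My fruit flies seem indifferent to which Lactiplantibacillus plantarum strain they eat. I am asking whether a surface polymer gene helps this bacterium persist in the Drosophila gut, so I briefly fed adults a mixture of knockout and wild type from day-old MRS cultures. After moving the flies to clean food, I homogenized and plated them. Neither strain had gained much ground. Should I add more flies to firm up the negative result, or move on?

Spend those flies on exponential-phase bacteria. Day-old cultures have usually stopped growing, which can temporarily erase an envelope mutant's abnormalities and disguise a substantial fitness cost. Extra replicates cannot correct that.

Feed one cohort both strains harvested mid-growth and another both strains from stationary cultures, keeping live dose and handling equal. Normalize each fly's knockout/wild-type ratio to its own feed's plate counts, then compare cohorts after taking logs. Move on if neither shows a disadvantage. This concern comes from sparse Gram-negative evidence, so also check whether your knockout's shape changes between phases.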